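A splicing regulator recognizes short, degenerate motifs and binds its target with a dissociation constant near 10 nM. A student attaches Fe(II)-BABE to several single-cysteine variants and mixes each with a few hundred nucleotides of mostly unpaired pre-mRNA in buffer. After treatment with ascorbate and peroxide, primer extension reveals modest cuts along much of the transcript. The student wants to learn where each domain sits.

Question 1. Which change should come first?

Add 9% (v/v) splicing-competent nuclear extract and use roughly tenfold more conjugate than RNA. Try 0.9 and 1.2 µM conjugate on 0.1 µM RNA, since a dose that saturates naked RNA may fall short in extract. Include 1 mM ATP and 20 mM creatine phosphate, although their necessity is untested. Incubate for 30–45 minutes at 30°C, chill, and cleave for 10 minutes on ice with fresh 5 mM ascorbic acid and 0.025% H₂O₂.

Question 2. Why might this beat a purified reaction?

Bare pre-mRNA exposes many weak sites where the conjugate binds and cuts. Extract proteins probably occupy them, which can outweigh the loss of radicals to scavengers. Reticulocyte lysate cannot substitute, because its catalase destroys peroxide.

Question 3. How should the student judge success?

The supporting evidence is narrow and qualitative, so the student should titrate conjugate with and without extract. Each band, normalized to invariant bands, is divided by its counterpart from mock-conjugated cysteine-free protein in the same mixture. The best condition gives the highest reproducible ratios, with 2 or above counting as strong.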